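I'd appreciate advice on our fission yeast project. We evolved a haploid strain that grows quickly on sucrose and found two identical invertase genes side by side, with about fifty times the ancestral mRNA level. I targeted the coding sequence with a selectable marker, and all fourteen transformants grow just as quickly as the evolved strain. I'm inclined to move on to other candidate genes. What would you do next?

Stay with invertase until you know where those markers landed. An extra copy predicts roughly double the mRNA, so fiftyfold hints that one copy is unusually active. Your transformants might all have lost the quieter one, because identical copies can be recovered as knockouts at very different frequencies. That warning rests on sparse bacterial evidence, but PCR will settle it for your clones.

For every transformant, amplify from beyond the insertion site back to unique sequence ahead of the duplication. Repeat with a partner primer straddling the new junction. An enlarged first product places the marker in copy one, and an enlarged second product places it in copy two. Make sure both copies persist, and note which clones arose independently.

With both mutants, simply compare sucrose growth. With only one, try an arm anchored beside the missed copy, accepting that it may not work. Also fuse a reporter to the native promoter with and without the junction region, include a promoterless control, and monitor growth. Extra junction activity would point to copy two, pending its knockout.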